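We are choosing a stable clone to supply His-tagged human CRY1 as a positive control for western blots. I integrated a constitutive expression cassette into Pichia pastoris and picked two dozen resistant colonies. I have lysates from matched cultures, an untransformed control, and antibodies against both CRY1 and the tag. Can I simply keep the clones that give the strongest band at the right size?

A band's intensity reflects the balance between synthesis and degradation, so it can mislead when a protein suppresses its own production or that of its stabilizers. That is a concern for CRY1 in mammalian cells, where inhibiting CLOCK-BMAL1 lowers endogenous CRY1 and the protective PER proteins. Your host is a yeast with no CLOCK-BMAL1 or PER, so that loop is absent. Go ahead and choose by abundance.

1. Load equal amounts of total protein from each clone beside the untransformed control.
2. Probe for the His tag, and confirm the full-length band with the CRY1 antibody.
3. Using an unsaturated exposure, subtract background and divide each full-length signal by its lane's total protein stain.
4. Keep the three or four highest, favoring those with few breakdown products.
5. Regrow them from single colonies, repeat the blot, and freeze stocks of the most consistent producers.

You can discard the faint clones. There are no clock targets to assay here, and a weak band means less of the material you want.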